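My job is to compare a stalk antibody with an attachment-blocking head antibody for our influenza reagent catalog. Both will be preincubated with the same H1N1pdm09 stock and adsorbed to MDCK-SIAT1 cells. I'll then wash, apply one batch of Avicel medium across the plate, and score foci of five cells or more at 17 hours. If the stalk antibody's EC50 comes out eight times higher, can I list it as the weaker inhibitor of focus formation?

The handling is identical, but the inhibitors may work at different times. A short treatment favors whichever one does its work inside that window, even though the endpoint reflects later events as well.

My window suits the head antibody, which stops virus attaching. The stalk antibody may also act after entry, probably on hemagglutinin made by infected cells, and I'd have washed it off by then. An eightfold gap could be entirely my schedule's doing, and the catalog would undersell it.

All I could claim is lower potency under washout. Against multicellular foci, what counts for a stalk antibody can be mainly whether it's in the overlay. For the one well-characterized example, its absence there means roughly a tenfold higher EC50, and preincubation hardly matters.

I'll put each antibody into the 0.5% Avicel at its full final concentration, across eight threefold dilutions in triplicate. I'll retain preincubation for both, since I can't assume an attachment blocker does without it. The catalog will give those continuous-exposure EC50s, with the timing and five-cell rule stated.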